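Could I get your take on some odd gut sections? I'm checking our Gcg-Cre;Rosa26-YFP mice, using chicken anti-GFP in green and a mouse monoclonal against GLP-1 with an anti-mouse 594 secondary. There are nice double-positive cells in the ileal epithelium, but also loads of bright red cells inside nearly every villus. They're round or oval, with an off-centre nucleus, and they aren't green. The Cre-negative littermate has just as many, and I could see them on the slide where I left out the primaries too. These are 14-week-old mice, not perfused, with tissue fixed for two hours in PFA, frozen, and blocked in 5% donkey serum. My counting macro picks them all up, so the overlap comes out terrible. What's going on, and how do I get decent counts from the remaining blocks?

Those are almost certainly plasma cells. They're abundant in the villus core, have off-centre nuclei and are packed with mouse immunoglobulin, which your anti-mouse secondary binds. Your no-primary slide shows that the signal isn't GLP-1.

The cleanest fix is a rabbit anti-GLP-1 with a donkey anti-rabbit secondary cross-adsorbed against mouse. To keep your monoclonal, use a secondary specific for its subclass, such as anti-IgG1. Most gut plasma cells make IgA, which ordinary anti-IgG (H+L) detects through shared light chains, so this should remove most of them. Otherwise, label the primary directly, or block with unconjugated anti-mouse Fab at about 20 to 40 µg/mL for an hour before the primary, although blocking may be incomplete. More donkey serum won't help.

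Try the new stain on a couple of spare sections beside a no-primary control. If the cells persist, look at a section with no antibodies at all. Anything still glowing is autofluorescence, and moving GLP-1 to far red should help.

For counting, add E-cadherin or EpCAM in a spare channel and restrict the macro's red counts to that epithelial mask, avoiding another mouse primary. Score nucleated cells, and report both the fraction of GLP-1 cells with YFP and the reverse, per mouse. Count any green cells in the villus cores separately and include them in your YFP total, because BAC Gcg-Cre can also label GLP-1-negative mesenchyme there, and masking it would overstate specificity. Your existing images are probably usable too, if you outline the epithelium with the red channel hidden and rerun the macro.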